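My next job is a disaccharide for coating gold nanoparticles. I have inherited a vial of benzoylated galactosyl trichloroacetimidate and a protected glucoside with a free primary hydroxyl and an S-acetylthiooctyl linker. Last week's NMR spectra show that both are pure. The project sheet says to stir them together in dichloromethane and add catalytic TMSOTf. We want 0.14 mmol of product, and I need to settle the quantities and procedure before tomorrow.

The S-acetyl group deserves a moment's thought. A thioester on an acceptor can ruin a premixed thioglycoside coupling, probably because promoters such as NIS/TfOH attack its sulfur as well as the donor's. In that case I would activate the donor alone first. My donor, however, is an imidate, and it needs only a little Lewis acid. No thiophilic promoter goes into this flask, so I can mix the partners as the sheet says.

For quantities, I divide the target amount by the expected fractional yield. Provisionally assuming 70% for a primary alcohol, I need 0.14/0.70, or 0.20 mmol, of acceptor. I will use 1.2 equivalents of donor, which is 0.24 mmol. As with any new pair, I will try a small portion first and adjust to what I isolate.

1. I will combine donor and acceptor, coevaporate them with dry toluene and leave them under vacuum, since water would hydrolyze the imidate.
2. I will dissolve them in 4 mL of dry dichloromethane under argon and stir with activated 4 Å sieves for half an hour.
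3. After cooling to −20 °C, I will add 0.024 mmol of TMSOTf dropwise from a fresh dilute stock in dichloromethane.
4. I will check TLC every 15 minutes or so, letting the bath rise toward 0 °C if conversion is slow.
5. When the acceptor has been used up, I will neutralize with triethylamine, filter off the sieves and concentrate.
6. I will purify on silica, taking care to separate the trichloroacetamide byproduct.

Then I will record the mass spectrum and check the new anomeric signal, where a coupling constant near 8 Hz would support the expected beta linkage. The linker should still show its methyl singlet around 2.3 ppm and its carbonyl around 195 ppm. The project sheet can stay as written.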